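Dear colleague,

A cloudy well with a bare coverslip at the bottom is what you can get by seeding the gum bacterium Porphyromonas gingivalis heavily. A dilute start, by contrast, can build a good attached film. Why this happens is unknown.

Something comparable troubles people restarting a copper enzyme that cleaves cellulose. New enzyme revives the stalled reaction, but topping up its helper chemical, ascorbate, at the same time can reduce the gain, probably through peroxide damage. In each case, an addition meant to guarantee success eats into it. That brings me to your plan.

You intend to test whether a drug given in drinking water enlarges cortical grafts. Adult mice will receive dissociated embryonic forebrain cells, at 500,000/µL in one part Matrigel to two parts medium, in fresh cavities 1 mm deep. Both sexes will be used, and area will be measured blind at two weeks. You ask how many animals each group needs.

That number depends on scatter, and the scatter may depend on an ingredient that you have set high without comparison. Your Matrigel resembles the heavy inoculum and the extra ascorbate, though only in pattern. At 1:2, grafts can vary greatly in size and fail to meet the host. You might then miss a real drug effect, or use extra mice to overcome noise from the carrier.

Unlike the ascorbate top-up, the matrix should be reduced rather than dropped, because by 1:5 grafts tend to be smaller again. One part to four parts medium generally gives steadier grafts than richer mixes, and sets within 10–30 minutes although probably below the accepted firm-gel concentration. Since findings elsewhere are mixed, first pilot 1:3, 1:4 and 1:5. Choose by area, consistency and gaps at two weeks, reserve that lot, and calculate your group size from the variation at the chosen ratio.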